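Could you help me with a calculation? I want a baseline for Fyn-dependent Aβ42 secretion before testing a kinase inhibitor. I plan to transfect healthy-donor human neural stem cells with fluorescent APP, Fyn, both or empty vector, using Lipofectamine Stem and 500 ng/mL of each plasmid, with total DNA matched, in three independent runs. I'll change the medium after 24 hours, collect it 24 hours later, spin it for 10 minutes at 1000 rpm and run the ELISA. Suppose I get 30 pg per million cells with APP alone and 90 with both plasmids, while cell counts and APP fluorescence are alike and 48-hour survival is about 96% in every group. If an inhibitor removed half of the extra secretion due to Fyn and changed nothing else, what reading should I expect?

The calculation treats the difference between the double transfection and APP alone as the Fyn-dependent secretion. That is valid if other contributions to the reading are similar in both groups. Total DNA, cell number, collection time and APP fluorescence are matched, so transfection burden and substrate supply are unlikely to explain a threefold difference.

One contribution that might not cancel is Aβ42 spilled from dying cells, particularly since a 1000 rpm spin leaves small debris in the medium. However, death is about 4% in every group. To supply the extra 60 pg, the roughly 40,000 dead cells per million in the double transfection would need to release an additional 1,500 pg per million dead cells, or fifty times the daily output of the APP-only culture on the same basis. A survival count can miss cells that have already disintegrated, but the similar cell counts argue against much hidden loss, and the medium change removes material released by early transfection damage. Leakage is therefore unlikely to matter.

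ELISA calibration is another possible difference, because standards in buffer may behave differently from peptide in culture medium. All samples share the same medium, however. A constant background drops out of the subtraction, and a proportional recovery error scales all readings together. Provided the readings lie within the assay's quantitative range, neither error moves the predicted value away from the midpoint of the two measurements.

The extra secretion due to Fyn is 90 − 30 = 60 pg per million cells. Removing half leaves 30 pg above the APP-only baseline, so the expected reading is about 60 pg per million cells over the 24-hour collection. This is a one-third fall in total Aβ42, corresponding to 50% inhibition of the Fyn-dependent part.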